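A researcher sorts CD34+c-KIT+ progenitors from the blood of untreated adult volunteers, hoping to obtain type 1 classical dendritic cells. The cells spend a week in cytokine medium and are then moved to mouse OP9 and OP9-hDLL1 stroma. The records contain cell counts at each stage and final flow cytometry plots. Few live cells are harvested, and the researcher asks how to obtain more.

Such counts can arise when a procedure built for cord or mobilized blood is applied to non-mobilized progenitors.

**1. Where are the two weak points?**

These progenitors may not expand without feeders, and OP9-only stroma supports them poorly afterward. Collecting more blood corrects neither problem.

**2. What should replace that procedure?**

Omit the first week. Prepare round-bottom wells containing 2,250 human bone marrow mesenchymal stromal cells (16 Gy) and 750 OP9-hDLL1 cells (30 Gy). Next day, rinse and add 1,000 progenitors. Supply, in ng/mL, FLT3L at 100, SCF, TPO and GM-CSF at 5 each, IL-7 at 1 and M-CSF at 0.5. Exchange half the medium every six to seven days and collect on days 14 to 21.

**3. What improvement is likely, and how would you verify it?**

Anticipate about 100-fold growth, some ten times what OP9/OP9-hDLL1 provides, and a larger cDC1-like share. Evidence is limited and laboratories disagree, so divide one donor's progenitors between the two stromal mixtures and count both live and XCR1+CLEC9A+ cells.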